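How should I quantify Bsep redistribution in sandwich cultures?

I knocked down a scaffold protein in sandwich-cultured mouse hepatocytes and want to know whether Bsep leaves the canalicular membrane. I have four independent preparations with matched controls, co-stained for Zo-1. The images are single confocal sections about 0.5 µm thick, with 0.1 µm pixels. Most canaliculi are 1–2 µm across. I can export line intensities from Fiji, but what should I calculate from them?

Calculate Bsep at the junction peaks over Bsep in the neighboring cytoplasm, and skip the middle of the canaliculus. This choice matters most. Your section can run through microvilli or empty lumen, so the middle can be dark without any transporter having moved. That is probably why center/cytoplasm and inside/total measures separate groups less well.

1. Take profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Try some longer ones first to see where Bsep levels off.
2. Filter using only Zo-1. Require two peaks 0.8–2.5 µm apart, heights within 15%, a valley under 20% of the lower peak, and flat tails. Adjust the spacing to your cultures. Matching peaks place membrane in the focal plane, whereas unequal ones suggest tilt. An automated filter may pass only a few percent.
3. Rank what remains, giving equal weight to symmetry and valley depth, and retain the top 20–30 per image.
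4. Sum Bsep from both sides in three zones. M is 0.5 µm centered on each Zo-1 peak, N is the following 0.5 µm outward, and F is a 1 µm window farther into the cell. Use the same placement rules throughout.
5. Compute M/(N + F). It drops as Bsep is internalized.
6. Average by condition within each preparation, and compare your four pairs. Expect individual profiles to overlap heavily between conditions.

Confirm that the mean Zo-1 trace has two symmetric peaks and that your controls resemble one another. Also report the variance of Bsep intensity along the whole profile as a cross-check, especially if you draw lines by hand.

The support for this method is limited and comes from rat liver tissue, and the optical explanation has not been tested. Validate it in your cultures by showing that a treatment known to cause retrieval lowers the ratio. It cannot be used where the two junction peaks merge, and thicker optical sections would need fresh validation.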